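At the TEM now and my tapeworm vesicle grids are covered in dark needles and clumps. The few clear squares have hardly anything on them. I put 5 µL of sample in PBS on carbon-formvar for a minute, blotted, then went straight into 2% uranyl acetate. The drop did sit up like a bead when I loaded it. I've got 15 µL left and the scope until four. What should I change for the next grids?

Add water washes before staining, and glow discharge the grids. The needles and clumps are almost certainly uranyl phosphate from the PBS, while the beading means the film is hydrophobic, so little sample stuck.

Make one grid like this and look at it before using more sample:

- Spin the uranyl acetate at top speed in a microfuge for five minutes and draw from the top, or use a 0.22 µm filter, to remove existing crystals.
- Glow discharge carbon side up for about 30 seconds at 15 mA, or the facility's usual setting, and use within 20 minutes. The drop should now spread.
- Load 3 µL for five minutes, covered and beside damp tissue so it doesn't dry.
- Wick from the edge, then touch the grid to three large drops of ultrapure water for a few seconds each. Keep the film wet between steps.
- Touch it to one drop of stain, then move to a second for 30 to 60 seconds.
- Blot to leave a thin film and air dry for five to ten minutes.

Run a PBS-only grid alongside, as it costs no sample. If there's no glow discharger, adsorb for 15 to 20 minutes in a humid dish. You can also pretreat the grid with 0.01% poly-L-lysine for five minutes and rinse with water.

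If needles persist, stain a bare grid. Crystals there mean you need fresh stain, whereas a clean one means you need more washes. If the background is clean but vesicles are scarce, load for 20 minutes or apply a second drop before washing. If they look burst, fix on the grid with 1% glutaraldehyde for five minutes before the washes, though cup shapes are a normal drying effect.

Search where the stain is thin and even, then image at around 30,000 to 50,000 times. Hold back 5 µL on ice for a particle count, because a clean, well-wetted grid that's still empty suggests the prep is too dilute.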